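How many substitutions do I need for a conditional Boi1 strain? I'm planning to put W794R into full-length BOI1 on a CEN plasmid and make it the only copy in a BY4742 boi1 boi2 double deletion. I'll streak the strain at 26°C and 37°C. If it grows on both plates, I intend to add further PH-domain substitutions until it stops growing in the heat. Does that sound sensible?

W794R alone is enough, but you need a 35°C plate to see it. In this system the full-length mutant supports growth at 26°C, fails at 35°C, and supports growth again at 37°C. Both of your streaks would grow, and you would start rebuilding an allele that already does what you want.

Once the wild-type plasmid is gone, grow the mutant and a wild-type control at 26°C and adjust them to the same density. Spot serial dilutions side by side on four plates, incubate at 26, 30, 35 and 37°C, and compare them after two days. Look for a temperature at which the mutant fails while the control grows. Recovery on a hotter plate doesn't cancel that failure.

Run the series again if you later tag or shorten the protein, because the profile depends on the construct. The PH domain by itself, carrying the same substitution, fails at 37°C as well as at 35°C.

For now, build just the single mutant and plan your restrictive condition around 35°C.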